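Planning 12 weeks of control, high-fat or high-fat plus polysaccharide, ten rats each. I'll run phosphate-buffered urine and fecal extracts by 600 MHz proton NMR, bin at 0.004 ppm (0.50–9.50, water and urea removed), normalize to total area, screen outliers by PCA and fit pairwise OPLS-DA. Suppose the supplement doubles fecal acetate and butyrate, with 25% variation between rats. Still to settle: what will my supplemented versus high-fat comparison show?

With roughly 2,000 bins and 20 rats, OPLS-DA can separate even random labels, so the score plot alone proves little. The question is whether the real signal exceeds the chance ones. Means of 1 and 2, with standard deviations of 0.25 and 0.5, differ by about 2.5 pooled standard deviations, giving t near 5.7. The strongest of 2,000 noise bins would typically reach roughly 4 to 4.5. The real change should therefore lead, and butyrate's three resonances will move together. Overfitting is unlikely to account for this separation.

Total-area normalization will compress the change. If the two acids supply roughly 10 to 20% of the starting signal, doubling appears as 1.7- to 1.8-fold, while unchanged metabolites appear 9 to 17% lower. Erasing the effect would require these acids to dominate the spectrum.

The fecal comparison should show genuine separation, with higher acetate near 1.92 ppm and butyrate near 0.90, 1.56 and 2.16 ppm among the leading discriminators in supplemented rats. Cross-validated Q² should be positive and exceed that of permuted labels, although a few animals may overlap. Small, uniform decreases elsewhere may reflect normalization. Urinary separation does not follow from the fecal change alone, since absorbed acetate and butyrate are largely metabolized.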